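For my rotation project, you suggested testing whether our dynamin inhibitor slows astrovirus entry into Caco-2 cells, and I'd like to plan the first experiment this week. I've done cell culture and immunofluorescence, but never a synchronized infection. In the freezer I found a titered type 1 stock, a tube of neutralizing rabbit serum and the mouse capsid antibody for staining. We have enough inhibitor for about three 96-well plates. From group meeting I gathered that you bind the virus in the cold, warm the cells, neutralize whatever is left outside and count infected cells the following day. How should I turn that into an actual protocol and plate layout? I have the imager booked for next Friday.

Plan on a four-hour time course. Astrovirus 1 can take about two hours to half escape polyclonal serum, well after genome release, so stopping early leaves too few infected cells to show inhibition. Your serum may differ, so use one plate to find your conditions, one for the experiment and one for a repeat. Seed now so you can read a pilot by Monday, infect confluent cells on Wednesday and stain on Thursday.

In the pilot, find a virus dose giving 100 to 200 positive cells per well, a serum dilution that blocks over 95% of cold-bound virus, and a nontoxic inhibitor dose. Run the times below with vehicle alone, extend them if counts are still rising, and then keep the serum conditions fixed. Check whether your stock still needs trypsin activation.

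- Pretreat for 30 minutes in serum-free medium, since serum binds some dynamin inhibitors.
- Bind virus for an hour on ice and wash twice cold, keeping the drug present.
- Add 37°C medium with drug or vehicle, then replace it with antiserum at 0, 30, 60, 120, 180 or 240 minutes. Add the zero-time antiserum cold.
- An hour after the last time point, switch all wells to drug-free, trypsin-free medium, with antiserum except in the no-antiserum controls.
- Fix at 20 to 24 hours in 4% paraformaldehyde, permeabilize, and stain with capsid antibody, cross-adsorbed anti-mouse secondary and DAPI.

Use columns 2 to 7 for the times, with vehicle in rows B to D and inhibitor in E to G. Columns 8 to 11 hold no antiserum, no virus, drug added only after entry, and a fluorescent transferrin uptake control.

Plot both raw counts and percentages of each treatment's no-antiserum control. A later half-maximum means slower entry, while a lower plateau alone means fewer successful infections. Report the delay as a fold change, since the half-time itself depends on the serum.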